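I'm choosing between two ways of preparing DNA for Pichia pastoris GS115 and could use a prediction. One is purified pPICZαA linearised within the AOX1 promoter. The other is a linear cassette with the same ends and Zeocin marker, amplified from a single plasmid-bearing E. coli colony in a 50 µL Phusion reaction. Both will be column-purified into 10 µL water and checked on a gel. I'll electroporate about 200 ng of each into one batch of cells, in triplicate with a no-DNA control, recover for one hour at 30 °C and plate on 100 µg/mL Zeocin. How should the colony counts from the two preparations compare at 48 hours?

I start with what the yeast receives, which in both cases is linear double-stranded DNA with AOX1 promoter homology at its ends and the same marker. The PCR product lacks bacterial methylation and, with ordinary primers, 5′ phosphates. Neither should matter much, because the ends are resected before homologous recombination. If the cassette is shorter, 200 ng supplies proportionally more molecules, giving it a modest advantage.

Could DNA from the colony produce resistant yeast by itself? Bacterial genomic DNA has no Zeocin marker, but the template plasmid does, and it will pass through the column. I'd roughly estimate a few nanograms from a small pick, against a microgram or so of product. That plasmid is mostly circular, cannot replicate in Pichia and integrates much less efficiently than linear DNA. To distort the comparison it would have to rival 200 ng of cassette, so I expect a negligible contribution, even though the no-DNA control doesn't test for it.

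I also wonder about salts or detergent from the PCR reducing electroporation efficiency. A properly washed and dried column, eluted in water, should remove most of them, and similar pulse time constants would be reassuring about salt. The tighter practical constraint is yield, since three transformations need at least 600 ng in that 10 µL, which a good Phusion reaction can supply.

I would predict similar colony counts, probably within roughly two- to threefold of each other, with few or none on the no-DNA plates. The one-hour recovery is on the short side but applies equally to both. Colonies may still be tiny at 48 hours, so I'd count again at 72 hours. I'd choose on convenience, and sequence the insert in any PCR-derived clone I kept.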